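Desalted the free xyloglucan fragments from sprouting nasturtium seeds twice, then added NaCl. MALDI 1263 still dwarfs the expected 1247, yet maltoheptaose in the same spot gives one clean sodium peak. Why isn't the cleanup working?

The cleanup probably is working. Potassium would affect maltoheptaose in the same spot too, so 1263 is most likely the sodium adduct of a different molecule, 16 Da heavier. My best guess is your octasaccharide oxidized at its reducing end, perhaps to an aldonic acid, though that needs confirming in nasturtium. An extra oxygen adds 15.995, whereas replacing sodium with potassium adds 15.974, too close for routine MALDI-TOF to resolve.

I'd stop desalting and try these in order:

1. Run high-resolution negative-mode LC-MS, where deprotonated ions avoid the metal ambiguity. Look for both 1223.394 (unmodified) and 1239.389 (oxidized).
2. Compare MS/MS spectra of both ions. An ordinary reducing-end glucose loses 120 by cross-ring cleavage, so a loss of 136 puts the extra oxygen there. Without usable fragments, keep the assignment tentative.
3. For supporting evidence by MALDI, look for an acid's sodium salt peak at 1285.
4. Treat an aliquot with 10 mg/mL sodium borohydride in dilute ammonia for two hours, quench with acetic acid and desalt. The 1247 peak should move to 1249. If 1263 stays put, its reducing end is already modified, while a shift to 1265 puts the difference elsewhere.

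Use graphitized carbon for any further cleanup, because mixed-bed resin can remove acidic sugars. If oxidation is confirmed, extract fresh seeds straight into hot ethanol, with and without a xyloglucan oligosaccharide spike, to see whether it arises during handling.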